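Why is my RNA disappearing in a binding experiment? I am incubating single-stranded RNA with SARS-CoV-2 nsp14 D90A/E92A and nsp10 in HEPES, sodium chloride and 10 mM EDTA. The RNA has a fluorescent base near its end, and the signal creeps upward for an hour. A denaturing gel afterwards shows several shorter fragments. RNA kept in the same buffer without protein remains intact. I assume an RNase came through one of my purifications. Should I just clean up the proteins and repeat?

The usual response is to blame stray RNase and repurify, and its flaw is that it assumes the mutant cannot cut. With magnesium and nsp10 present, D90A/E92A may retain some activity. Labs get conflicting results, so under those conditions you would test each separately purified subunit and then the mixture before deciding.

Your buffer, however, contains 10 mM EDTA and no added magnesium. The nsp14 exonuclease needs divalent metal, so even wild type would be inactive there. Residual mutant activity cannot explain your fragments, whereas common contaminants such as RNase A work without metal. Your interpretation is the right one.

Go ahead with the cleanup. Incubate each protein stock with RNA to find the affected one, repurify it using RNase-free buffers and clean columns, and confirm that the RNA survives the full hour. Then repeat the binding measurement. If you later move to a magnesium buffer, check for cleavage again with your own preparation before relying on the mutant to leave the RNA intact.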